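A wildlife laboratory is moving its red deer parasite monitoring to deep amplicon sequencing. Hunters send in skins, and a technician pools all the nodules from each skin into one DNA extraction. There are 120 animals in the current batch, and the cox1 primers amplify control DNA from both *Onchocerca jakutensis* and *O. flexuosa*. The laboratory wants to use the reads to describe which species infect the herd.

**1. If no reads match *O. flexuosa*, would deeper sequencing establish its absence?**

It would not, because a sequencer can only detect what entered the tube. Nodules of *O. jakutensis* cling to the skin, whereas those of *O. flexuosa* mostly remain in the back-muscle fascia, which the hunters kept. Even a common infection could be missed.

**2. Could the laboratory at least quote an upper 95% prevalence limit of 3/120, or 2.5%?**

No, that assumes perfect detection. With no positives among n animals, the limit is about 3/(n × s), where s is the chance of detecting an infected animal. For this species on skins, s is unknown and possibly near zero, so no limit should be given.

**3. What design would answer the question?**

Choose deer regardless of visible nodules. Before trimming, search each inner skin and its matching carcass, covering the fascia from shoulder blades to sacrum and the thighs. Examine worm morphology and sequence the two surfaces separately. Then tabulate species by surface, since the separation may vary with skinning technique.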